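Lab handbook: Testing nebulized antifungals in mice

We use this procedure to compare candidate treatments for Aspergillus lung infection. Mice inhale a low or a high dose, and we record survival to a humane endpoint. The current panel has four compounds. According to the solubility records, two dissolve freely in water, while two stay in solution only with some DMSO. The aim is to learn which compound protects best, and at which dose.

1. Prepare the water-soluble compounds in sterile water at every dose. This choice matters most. Putting the whole panel in 10% DMSO looks fair, but the solvent cancels only if it affects every arm equally. It may instead remove most or all of a high dose's benefit, making more drug look worse than less.

2. Dissolve the other two in DMSO, then dilute with water to the lowest shared percentage that keeps their top doses dissolved. This limits exposure and gives them one vehicle.

3. Run an infected, drug-free sham for each vehicle alongside the treated mice, because each needs its own baseline. If a blank needs ions to nebulize, add about 1 mM phosphate buffer.

4. Add bridging arms, in which each water-soluble compound is also given in the DMSO vehicle at both doses. Shams contain no drug, so they cannot show whether the solvent changes a drug's effect. If mice are scarce, keep the high-dose bridges, since a low dose can miss the problem.

5. Calculate benefit as treated survival minus matching sham survival. At each dose, calculate interaction as benefit in DMSO minus benefit in water. Report its confidence interval to show how large a loss remains plausible.

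6. Compare the shams, then test a dose-by-vehicle term in a survival model. Neither similar shams nor a nonsignificant test in small groups rules out an interaction.

7. If the bridges show a vehicle difference, rank compounds only within a vehicle. Other comparisons are between formulations.

8. If survival falls with dose in DMSO, check airway cell cytotoxicity and consider a DMSO-free formulation before dropping a potentially useful compound.

The evidence is limited to silver compounds in bacterial pneumonia, and the mechanism is unproven. Your bridges test whether it extends to antifungals. Once they exclude a meaningful interaction, a single vehicle is reasonable.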